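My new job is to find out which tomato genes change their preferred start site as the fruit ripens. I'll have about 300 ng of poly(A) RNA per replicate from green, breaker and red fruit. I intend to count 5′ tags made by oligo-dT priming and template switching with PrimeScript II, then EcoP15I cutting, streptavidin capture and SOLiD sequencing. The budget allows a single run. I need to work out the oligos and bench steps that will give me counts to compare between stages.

The decision that matters most comes at ordering. My instinct is to biotinylate only the template-switching oligo (TSO), as that marks the end I want. But with an unmodified oligo-dT primer I should expect byproducts containing the primer's sequence, which tell me nothing about start sites. A 5′ biotin-TEG on that primer suppresses them. This comes from bench experience with no figure attached, so I won't budget for any particular gain in depth.

1. I'll order the primer with 5′ biotin-TEG, an EcoP15I site and a 20-base oligo-dT stretch. The DNA/RNA TSO gets 5′ biotin-TEG, its own PCR handle, an EcoP15I site and three 3′ riboguanosines.
2. I'll reverse-transcribe each sample, which clears the requirement of more than 100 ng, with PrimeScript II and 1.2 µM of each oligo in 10 µl at 42°C for 60 minutes.
3. After hydrolyzing the RNA, I'll make double-stranded cDNA in three PCR cycles, using 0.3 µM each of the modified oligo-dT primer and a biotin-TEG primer matching the TSO. I mustn't substitute a cheaper plain primer here, as this could be where the modification is needed.
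4. I'll purify the cDNA and digest it with 10 units of EcoP15I in 50 µl at 37°C for 16 hours.
5. I'll capture the fragments on streptavidin and ligate 100 pmol of adaptor with a degenerate two-base 5′ overhang.
6. The beads can hold poly(A)-end fragments as well, so I'll pick out the 5′ ends with twelve PCR cycles from the ligated adaptor and the TSO handle.
7. I'll gel-purify the product of about 97 bp and sequence 25 bases from the ligated adaptor.

Then I can map the tags and compare each start site's share of its gene's counts across ripening. Today I'll place the order, with biotin-TEG on both oligos and on the TSO-matching primer.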